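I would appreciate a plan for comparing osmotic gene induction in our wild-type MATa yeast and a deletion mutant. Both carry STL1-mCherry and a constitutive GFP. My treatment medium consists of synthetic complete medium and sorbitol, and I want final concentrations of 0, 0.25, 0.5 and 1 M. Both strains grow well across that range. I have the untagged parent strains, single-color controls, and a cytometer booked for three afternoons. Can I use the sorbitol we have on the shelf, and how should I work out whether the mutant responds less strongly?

Yes, use your sorbitol. The case for avoiding it arises when cells also get mating pheromone. High doses of the two can leave roughly a third of the cells dead after two hours, and their spurious red fluorescence can resemble mCherry. In that setting I would recommend KCl, with survival measured under the combined treatment. Your medium contains no alpha factor, and both strains tolerate your doses, so a standard induction assay will do.

1. Grow both strains and their untagged parents to the same early log-phase density in synthetic complete medium. Start fresh cultures for each afternoon.
2. Prepare normal-strength medium containing 0, 0.5, 1 and 2 M sorbitol. The strongest solution takes 3.64 g in a final volume of 10 mL. Bring all of them to the growth temperature.
3. Mix each solution 1:1 with culture. Stagger the additions to match the order in which you will read the tubes.
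4. Sample just before mixing and then hourly for three hours. Stronger shocks delay expression and mCherry takes time to mature, so one early reading could make a slow response look weak.
5. Set compensation with your single-color controls. Remove debris and clumps with your usual scatter gates, and collect about 10,000 cells per tube at fixed settings.
6. Subtract the median red signal of the matching untagged parent from that of each reporter sample. Check whether GFP differs between the strains, since a fall in both colors would suggest a general effect on expression or cell size.
7. Plot the corrected red signal against time at each dose, and look at the histograms to see whether the whole population shifts.
8. Subtract the zero-sorbitol value, then divide the mutant's induction by the wild type's at each dose and time with a clear wild-type response. Report the ratio and its spread across the three days. A ratio that stays below one as the curves level off supports a weaker response.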